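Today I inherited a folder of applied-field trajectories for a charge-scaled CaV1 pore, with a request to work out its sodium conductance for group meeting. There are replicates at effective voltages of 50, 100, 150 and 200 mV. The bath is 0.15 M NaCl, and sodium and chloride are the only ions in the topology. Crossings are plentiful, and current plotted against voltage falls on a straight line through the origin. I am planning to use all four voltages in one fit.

Does the 200 mV point belong in my fit? It would worry me if I were counting Ca²⁺ against Na⁺ in a mixture, where that much voltage can wipe out the selectivity that calcium block provides. These boxes contain no calcium, so there is no block to lose, and I only need a single-salt conductance over a range that is already linear. I will keep all four voltages, calculate each current as Nq/t with the unscaled charge, and report the slope against effective voltage with its uncertainty across replicates.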